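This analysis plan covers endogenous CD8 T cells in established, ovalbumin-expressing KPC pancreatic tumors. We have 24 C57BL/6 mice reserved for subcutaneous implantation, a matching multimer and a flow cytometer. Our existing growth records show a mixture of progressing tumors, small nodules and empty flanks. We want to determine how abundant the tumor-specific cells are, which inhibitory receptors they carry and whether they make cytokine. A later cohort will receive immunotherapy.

We will deplete CD8 cells briefly at implantation, because a larger inoculum would still face the early response that slows or rejects grafts. One dose can allow tumors in all animals without sacrificing the readout. By about three weeks, CD8 cells should be back, plentiful in tumors and positive for exhaustion markers, probably because antigen outlasts the antibody.

1. We will pilot a validated depleting clone, 2.43, against an isotype control, comparing take, growth and infiltration. Evidence is limited to one model in one laboratory. If controls establish reliably, we will omit depletion.
2. On day 0, mice will receive 3 million cells subcutaneously and 200 µg of antibody intraperitoneally, never repeated. Dosing 24 mice requires 4.8 mg plus excess. All comparison groups except undepleted controls will be dosed alike.
3. We will check blood on day 3 and then weekly, using a staining antibody that 2.43 does not block.
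4. Harvest or treatment will begin around day 21, or later within humane endpoints if recovery lags.
5. The CD8 panel will include multimer, PD-1, CD39, LAG-3, TIGIT, Ki67, CD44 and CD62L. Most cells should be CD44-positive and CD62L-negative. We will retain CD4 and Foxp3, since around a quarter of CD4 cells may be regulatory.
6. We will report the fraction of mice with tumors, CD8 cells per gram and peptide-stimulated interferon gamma, since markers alone cannot establish dysfunction.
7. The immunotherapy cohort will include identically treated, undepleted mice. We will compare responses and the residency marker CD103 on tumor-specific CD8 cells. Interrupting the implantation response can prevent cures by radiation plus anti-CTLA4, and normal blood counts do not exclude this. That combination is untested starting three weeks after anti-CD8.

We will not assume a normal repertoire or residency phenotype, or draw conclusions about initial priming, spontaneous rejection or times before recovery.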